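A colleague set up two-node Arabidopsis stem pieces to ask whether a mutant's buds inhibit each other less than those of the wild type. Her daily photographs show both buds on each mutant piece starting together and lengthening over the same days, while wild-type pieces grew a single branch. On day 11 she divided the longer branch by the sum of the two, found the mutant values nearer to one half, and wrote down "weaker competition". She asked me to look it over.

Check first when the two branches grew. Her ratio, the relative growth index, can fall toward 0.5 despite strong competition if a dominant branch stops and the suppressed bud then catches up. Her photographs already settle this, because the mutant's buds started together and elongated side by side. Neither waited for the other to finish, so the final lengths represent their relationship fairly. She should go ahead with the endpoint comparison on explants with an active bud, give the percentage active, and keep her conclusion that the mutant's buds compete more weakly.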